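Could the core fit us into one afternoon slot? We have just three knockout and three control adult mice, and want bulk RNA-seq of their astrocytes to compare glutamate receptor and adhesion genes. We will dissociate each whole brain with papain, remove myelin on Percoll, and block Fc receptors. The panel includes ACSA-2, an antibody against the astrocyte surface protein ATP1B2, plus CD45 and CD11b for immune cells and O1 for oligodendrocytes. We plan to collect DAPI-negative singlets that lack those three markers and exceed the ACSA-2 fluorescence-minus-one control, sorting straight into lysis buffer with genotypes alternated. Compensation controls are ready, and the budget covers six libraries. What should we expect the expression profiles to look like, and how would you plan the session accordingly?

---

The expected result is six astrocyte profiles, but that depends on what else can reach the collection tube. Papain digestion and trituration tear fine processes from astrocytes. Their endfeet wrap brain vessels tightly, so fragments bearing ATP1B2 can remain attached to endothelial cells and pericytes. Other fragments may cling to neurons or oligodendrocyte precursors.

Percoll removes myelin but retains many of these cells. Fc blocking does not prevent their staining, because the antibody is binding its real antigen. A live vascular cell carrying an endfoot excludes DAPI, looks like a singlet and lacks CD45, CD11b and O1. It can also exceed the fluorescence-minus-one control, which defines background without the antibody and says nothing about who made the antigen. Once that cell enters lysis buffer, its whole transcriptome joins the sample.

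The proposed gate therefore risks producing profiles rich in astrocyte genes but mixed with vascular and some neural transcripts. Vascular cells express adhesion genes abundantly, and neurons and precursors express glutamate receptors, so modest contamination could dominate particular genes of interest. If the knockout changes endfoot attachment, the contamination could even track genotype.

Other concerns are weaker. Loss of the epitope is unlikely, as ACSA-2 is known to work after papain. Immune cells and mature oligodendrocytes are already excluded, and alternating genotypes spreads the effects of waiting. Six libraries limit sensitivity, but extra replication would not correct a mixed population.

One afternoon is probably enough if the gate is settled beforehand. A spare wild-type brain should be used to sort ACSA-2-bright and ACSA-2-dim fractions for quantitative PCR of Aldh1l1, Cldn5, Rgs5, Snap25 and Pdgfra. Borrowed membrane should usually stain less than an entire astrocyte, so contaminants are expected mainly in the dim fraction. That expectation is reasonably strong, although their abundance is uncertain, and the pilot costs no libraries or experimental mice.

The session should then collect only the distinct ACSA-2-bright population, using the boundary established in the pilot for all six animals and accepting a lower yield. Those samples should give predominantly astrocytic profiles suitable for detecting large genotype differences.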